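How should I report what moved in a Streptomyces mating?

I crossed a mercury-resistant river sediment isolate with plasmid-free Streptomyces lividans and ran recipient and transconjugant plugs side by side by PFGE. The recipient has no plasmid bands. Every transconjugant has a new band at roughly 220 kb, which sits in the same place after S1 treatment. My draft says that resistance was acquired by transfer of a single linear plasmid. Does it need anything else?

Best answer: Hybridize the untreated and S1 lanes, with the wells still attached, to a separate probe for each candidate replicon before you write "single". Find the candidates by sequencing a transconjugant and examining everything absent from the recipient, then check that the probes do not cross-react.

A mating can deliver more than one plasmid. If a circle near 220 kb came along, it could remain at the origin in untreated DNA and run on top of your band after S1. The empty recipient lane shows that the DNA is new, but one plasmid is still only a lower bound. On the blot, a migrating plasmid labels the band in both lanes, whereas a retained circle labels the untreated well and the treated band. Either might carry the resistance.

The word "linear" also needs a test, because certain circles band without S1 and labs differ in what they see. Digest with an enzyme that cuts the plasmid once, far from its proposed termini. Expect two smaller fragments if it is linear and one full-sized fragment if it is circular. A single probe may reveal only one of the two smaller fragments.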